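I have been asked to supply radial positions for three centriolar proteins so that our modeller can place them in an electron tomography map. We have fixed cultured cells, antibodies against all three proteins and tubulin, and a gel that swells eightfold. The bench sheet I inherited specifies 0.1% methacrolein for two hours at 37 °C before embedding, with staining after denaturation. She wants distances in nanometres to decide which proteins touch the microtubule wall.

Her assignments depend on my scale, and I cannot trust it with that two-hour incubation. Hours in methacrolein restrain centrioles while the surrounding gel swells fully. If I simply divide by eight, my radii could be short by a third or so, and a wall protein could land in the lumen of her map.

The main change I need is to anchor for 7–10 minutes at the same concentration and temperature. I will stop at eight, wash three times in PBS for five minutes each, and only then embed.

Before sending coordinates, I will measure some 20 end-on tubulin rings at one height along the barrel. Their mean diameter divided by an independent native tubulin diameter gives my local expansion, which should match the gel's. I also want unbroken staining and a preserved diameter ratio between two known concentric structures.

Support for this window is limited, so a mismatch would send me to a series of 3, 7, 10, and 20 minutes, and then to denaturation. Once the factors agree, I can divide each expanded radius by the gel factor.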